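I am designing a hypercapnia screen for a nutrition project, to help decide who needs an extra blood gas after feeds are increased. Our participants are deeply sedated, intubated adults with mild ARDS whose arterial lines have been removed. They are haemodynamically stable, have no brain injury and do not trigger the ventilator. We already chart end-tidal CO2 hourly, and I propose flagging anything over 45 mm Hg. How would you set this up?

Screen on the breath that follows a 10-second end-inspiratory hold, and flag readings above 48 mm Hg. Your hourly values can sit about 10 below arterial, so someone at 53 could pass unnoticed. A constant correction is unreliable too, because the deficit grows with hypercapnia. Although it resembles fixed dead-space dilution, a hold plus a slow exhalation removes it on average, leaving an overshoot of 1–2 mm Hg with a standard deviation of about 3.

Have the bedside clinician approve the pause. Keeping the same inspired oxygen, select a rate of 10 and an inspiratory-to-expiratory ratio of 1:2 so that expiration lasts 4 seconds. Perform one hold and take the final PCO2 of the first exhalation. Look for a plateau and a passive flow trace, since efforts can lower the result. Then resume the prescribed ventilation.

A positive screen is fairly specific, but expect to miss about a quarter of hypercapnic patients. Validation is sparse, so pair your early screens with blood taken just beforehand, and order a gas whenever concern persists.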